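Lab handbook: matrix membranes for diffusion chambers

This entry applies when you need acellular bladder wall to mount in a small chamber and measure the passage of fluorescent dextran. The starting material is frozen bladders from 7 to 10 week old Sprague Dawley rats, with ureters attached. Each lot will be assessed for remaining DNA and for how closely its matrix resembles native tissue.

Take the apex off before any detergent goes in.

1. Thaw the organ, cannulate both ureters and make the cut. A bladder left to fill retains two to three times more DNA per wet weight, with up to half less collagen and up to three quarters less glycosaminoglycan. An open one keeps both matrix components near native levels. The mechanism has yet to be pinned down.
2. Pump 1% Triton X-100 at 3 ml/min for 6 hours to dissolve cell membranes, then rinse with deionized water for 1 hour.
3. Follow with 1% SDS for 2 hours. In an open bladder, this leaves about half as much DNA as 7 hours of Triton plus 1 of SDS.
4. Wash thoroughly so that detergent does not carry into the chamber.
5. Before your first full lot, process a few bladders each way. Check DAPI staining and wall thickness, and express DNA and collagen per dry weight, since retained water can shift the comparison. If there is no difference, use either. If open drainage does better, cut the entire lot.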